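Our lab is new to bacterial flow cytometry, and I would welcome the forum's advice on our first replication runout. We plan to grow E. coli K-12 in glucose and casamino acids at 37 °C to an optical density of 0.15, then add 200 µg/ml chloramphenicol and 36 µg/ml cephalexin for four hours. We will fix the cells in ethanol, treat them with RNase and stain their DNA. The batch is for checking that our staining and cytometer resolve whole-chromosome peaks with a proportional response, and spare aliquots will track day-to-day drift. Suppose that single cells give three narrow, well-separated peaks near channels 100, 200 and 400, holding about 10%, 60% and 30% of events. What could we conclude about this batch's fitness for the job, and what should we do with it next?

Peaks at 100, 200 and 400 look like what we want, but we should ask whether the preparation could produce them misleadingly.

Rifampicin is the more familiar initiation blocker, but chloramphenicol also prevents new rounds by stopping protein synthesis, while existing forks continue. If many forks had stalled during our four hours, we would see smears or shoulders, and narrow, separate peaks argue against that. A few late initiations, or divisions that escaped cephalexin, could shift cells between peaks. That would matter if we were inferring origin numbers in the growing culture, but completed chromosomes serve our purpose whatever their proportions.

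Could the top peak be cells stuck together by ethanol? Pairs from the 200 peak would land at 400, but we would then also expect mixed pairs at 100 + 200 = 300 and 200 + 400 = 600, and our single cells show neither. Residual RNA or uneven dye entry would tend to broaden the peaks or add background.

The spacing tests the response directly, since 200/100 = 2 and 400/200 = 2. An appreciable offset or compression would spoil those ratios. Two, four and eight chromosomes are plausible in this medium, and synchronous initiation explains the missing intermediate numbers. The ratios alone cannot exclude one, two and four, but proportionality holds either way.

We can therefore conclude, with high confidence, that the batch is fit for the job and that our staining and cytometer resolve these peaks proportionally over this range. We should aliquot it, keep it cold in ethanol, record today's peak positions and widths as the baseline, and start using it. Our one precaution is to stain each aliquot freshly at the same cell and dye concentrations and read it at the same settings. We should then expect the same three peaks, with shifts flagging drift in staining or the instrument.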